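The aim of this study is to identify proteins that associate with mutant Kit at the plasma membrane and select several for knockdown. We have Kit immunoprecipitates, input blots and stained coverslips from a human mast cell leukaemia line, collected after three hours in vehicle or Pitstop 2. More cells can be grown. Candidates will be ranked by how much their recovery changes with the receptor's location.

Ranking will use new cultures given 50 µM Pitstop 2 plus 1 µg/mL filipin simultaneously for three hours. With only clathrin inhibited, Kit can escape through a filipin-sensitive route and be destroyed over that period, making partners seem to detach. Samples will qualify only if Kit outlines the cell and its mature band (about 160 kDa), normalised to input p85, remains comparable to vehicle. Because support for this rescue is limited and inconsistent across laboratories, we will first compare vehicle, each inhibitor and the pair in our cells.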